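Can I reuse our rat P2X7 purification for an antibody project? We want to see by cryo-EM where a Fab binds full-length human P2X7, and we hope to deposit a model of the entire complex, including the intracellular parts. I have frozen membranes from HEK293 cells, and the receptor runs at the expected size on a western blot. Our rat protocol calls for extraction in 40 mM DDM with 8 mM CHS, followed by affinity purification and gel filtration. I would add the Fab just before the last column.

Make one change: raise the cholesteryl hemisuccinate (CHS) to about 17 mM during extraction, keeping DDM at 40 mM. Human P2X7 needs more sterol than rat P2X7. With 8 mM, you could get a convincing ectodomain and transmembrane helices while the cytoplasmic cap, C-cys anchor and ballast come out faint or absent. You might not find out until after your microscope session.

For a 50 mL extraction, weigh out 1.02 g DDM and 517 mg CHS Tris salt, and sonicate the stock until it dissolves. That is roughly 2:1 by weight, so a 5:1 or 10:1 premix will leave you short. The columns need no extra sterol. Use 1 mM DDM with 0.2 mM CHS for affinity and 0.5 mM DDM for gel filtration.

Nobody has established the best concentration, and 17 mM rests on qualitative observations, so run 3D classification on your first images. If many particles lack only the cytoplasmic region and the protein is intact on a gel, reconsider the CHS before calling that region flexible.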